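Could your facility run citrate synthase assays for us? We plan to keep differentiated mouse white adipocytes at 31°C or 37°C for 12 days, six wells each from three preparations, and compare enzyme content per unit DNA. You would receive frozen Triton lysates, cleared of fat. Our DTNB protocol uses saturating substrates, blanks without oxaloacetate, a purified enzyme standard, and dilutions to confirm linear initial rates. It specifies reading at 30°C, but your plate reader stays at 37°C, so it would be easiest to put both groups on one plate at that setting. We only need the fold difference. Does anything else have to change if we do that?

Citrate synthase will turn over faster at 37°C than at 30°C, but both groups contain the same mouse enzyme. With saturating substrates, the rate is proportional to the amount of active enzyme, and a shared temperature factor cancels in the ratio.

Does reading at 37°C favor the cells that grew at 37°C? That would matter in a respiration measurement on living cells, where membranes, substrate supply and regulation all contribute. In diluted Triton lysates those influences are largely gone, and there is no good reason to expect twelve days at 31°C to produce an enzyme with a different temperature response. Nor should a mammalian enzyme deteriorate appreciably during a few minutes at body temperature.

Could the faster reaction exhaust substrate or outrun the reader? It could shorten the linear window, and oxaloacetate decomposes somewhat faster when warm. However, your dilutions already test whether initial rates are linear and proportional to the lysate added, and they will be read under the same conditions as the samples. A modest shift in substrate affinity should matter little at saturation and would apply to both groups.

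Background from acetyl-CoA hydrolysis or lysate thiols may also rise, and it could differ between the groups. The blanks without oxaloacetate account for that. Clearing the fat deals with the main source of turbidity, while the purified standard experiences the same temperature as everything else on the plate.

The DNA measurement is unaffected by this reader setting. Absolute activities would not be directly comparable with values obtained at 30°C, but you only need the fold difference, so a conversion factor or a bridging run would add nothing you would use. Sharing a plate also removes variation between runs from the comparison.

Nothing else has to change. Send the lysates as planned, and both groups can be run together at 37°C with your existing blanks, standard and dilutions.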